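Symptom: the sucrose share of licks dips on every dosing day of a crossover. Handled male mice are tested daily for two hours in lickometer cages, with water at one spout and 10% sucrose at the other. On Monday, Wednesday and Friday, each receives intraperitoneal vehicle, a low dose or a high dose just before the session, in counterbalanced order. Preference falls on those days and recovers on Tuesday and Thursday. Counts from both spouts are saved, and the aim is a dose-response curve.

A quick report would call this a reversible loss of reward, with recovery after washout. That could credit the drug with something the injection did. Mice unaccustomed to intraperitoneal injections can drink extra water afterward, however well they have been handled. Lick preference is 100 × sucrose licks / (sucrose licks + water licks), so it falls even when sucrose licking is unchanged. With injections every other day, the response can return each time.

To diagnose it, plot each spout separately by day and treatment. Suspect the injection if water licks rise after vehicle as well as drug while sucrose licks hold steady. Then correct the schedule, allowing about two weeks.

1. Once drinking is stable, collect three or four uninjected sessions to define normal ranges. Check the lick counts against bottle losses, subtracting drip measured in an empty cage.
2. Inject vehicle immediately before testing on consecutive days, continuing until the first drug session. Restraint alone is no substitute. Expect the extra water drinking to ease over several sessions.
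3. Wait until water intake and preference are back within their normal ranges on three successive injected days, and continue longer if necessary. Recovery on rest days, constant sucrose licking and constant total intake do not show that the mice are ready.
4. Use the last vehicle sessions as the baseline and repeat the crossover. Include vehicle-treated mice on every dosing day, and give vehicle on washout days to keep the daily routine unbroken.
5. Inspect both fluids before fitting the curve. If water again climbs under all treatments, habituate longer and retest. Do not infer reduced reward from the ratio when sucrose drinking is unchanged.

This advice rests on limited evidence in males, and the three-day criterion has not been validated. Stress is the presumed cause, and the benefit of daily dosing may partly reflect the total number of injections. Track water after vehicle to confirm that the fix works in your cages.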